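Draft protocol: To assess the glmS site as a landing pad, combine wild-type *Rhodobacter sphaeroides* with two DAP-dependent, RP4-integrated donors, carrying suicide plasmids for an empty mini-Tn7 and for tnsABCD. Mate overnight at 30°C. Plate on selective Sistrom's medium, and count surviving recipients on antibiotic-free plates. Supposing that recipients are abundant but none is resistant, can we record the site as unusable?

Comments: Recipient death during mating would be the usual worry, but your viable count covers that. The weakness is that a target is being judged through a single way of reaching it. When several steps precede the only readout, a shortfall in any of them looks like a defect in the last.

Here the target is the attachment site and the route is triparental mating, which can give no colonies in this wild type although the site accepts Tn7. You would be discarding a working landing pad. An apparently redundant helper strain recovers integrants by an unknown mechanism, and supplying transposase in advance improves recovery substantially. Revise as follows.

1. Adjust washed cultures to OD600 3. Mix 1 mL recipient, 200 µL transposase donor, 400 µL transposon donor and 400 µL DAP-dependent pEVS104 helper.
2. Run several matings on DAP agar, then select without DAP, plating the concentrated remainder too.
3. In parallel, establish a constitutive pBBR1-tnsABCD plasmid in the recipient, and mate the transposon into that strain.
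4. Cure those integrants by unselected growth, and confirm the glmS junction by PCR.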